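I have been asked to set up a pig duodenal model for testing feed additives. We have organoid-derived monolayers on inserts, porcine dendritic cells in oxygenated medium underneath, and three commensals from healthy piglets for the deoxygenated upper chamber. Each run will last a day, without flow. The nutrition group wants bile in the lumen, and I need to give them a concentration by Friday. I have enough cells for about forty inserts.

My first instinct is to dose sterile monolayers, keep whatever they tolerate, and add bacteria later. But that assumes the harms add up. Under apical hypoxia, fasting levels of bile can kill sterile epithelium, while commensals without bile can overgrow and breach it. Together they can leave it intact, so a sterile screen could steer me away from the dose I need.

I'll therefore include dendritic cells and hypoxia from the start, and run 0, 2, 4 and 8 mM conjugated bile salts, at 4:1 with phosphatidylcholine, with and without the full inoculum. Sterile 0 and 4 mM inserts in air will show what oxygen contributes.

At 24 hours I'll measure live/dead staining, Lucifer Yellow leakage, basal cytokines and viable numbers of each strain. A dose passes if its colonized inserts match the viability and barrier of hypoxic inserts given neither addition, within replicate variation. Bile-only and bacteria-only inserts are allowed to fail. I'll take the passing dose nearest 4 mM, after checking that this fasting target suits pigs.

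Evidence for this protection is narrow and may not carry across species, so I'll repeat the test for each animal's line.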